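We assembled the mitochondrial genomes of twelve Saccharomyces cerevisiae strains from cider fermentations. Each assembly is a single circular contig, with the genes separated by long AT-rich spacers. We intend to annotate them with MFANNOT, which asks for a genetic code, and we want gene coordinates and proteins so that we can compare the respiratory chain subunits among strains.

Define the coordinates with code 4 (`-g 4`), although Saccharomyces uses code 3. The reason follows from the DNA. AT-rich spacers are full of AUA triplets, so one often lies in frame upstream of the true AUG with no intervening stop. Under code 3, MFANNOT accepts it as a start, although AUA initiation is not established here, and the protein gains a false extension. Code 4 avoids this while keeping the same stops. However, it misreads CUN and AUA within these genes, so discard its proteins, join the annotated exons, and translate them with code 3.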